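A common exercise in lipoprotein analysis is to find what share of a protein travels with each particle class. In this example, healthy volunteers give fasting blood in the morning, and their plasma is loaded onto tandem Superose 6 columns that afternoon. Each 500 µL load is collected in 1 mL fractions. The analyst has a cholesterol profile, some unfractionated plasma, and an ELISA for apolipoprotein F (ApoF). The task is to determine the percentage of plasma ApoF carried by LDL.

The plasma reaches the column on the day it is drawn, so its ApoF should lie in the two native pools, one on LDL and one in a 470 kDa HDL-associated complex. Prolonged storage at −80°C releases ApoF from LDL into a third peak at roughly 96 kDa, which has to be counted with LDL in archived material. These samples have had no such storage, and the LDL fractions alone give the answer.

Use the cholesterol profile to find LDL. Assay ApoF across that region, continuing far enough to see the valley before the HDL-associated peak, and place the boundary there. Multiply each LDL fraction's concentration by its volume and add the products. Measure ApoF in the unfractionated plasma as well, then calculate:

**Percentage on LDL = 100 × LDL-peak ApoF ÷ (plasma ApoF concentration × 0.5 mL).**

Expect a little over a tenth in people with normal lipids. Because column losses would lower this figure, assay a complete profile to confirm that about 90% or more of the loaded ApoF is recovered.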